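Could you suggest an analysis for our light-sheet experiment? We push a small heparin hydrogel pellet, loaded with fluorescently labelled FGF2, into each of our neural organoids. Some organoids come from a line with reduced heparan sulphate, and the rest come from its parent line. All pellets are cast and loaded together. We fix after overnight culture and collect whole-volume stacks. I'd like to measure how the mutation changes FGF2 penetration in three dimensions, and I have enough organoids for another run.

Most people would segment away the pellet and compare the overnight profiles. That assumes both lines leave the pellet equally stocked. If the mutant depletes it sooner, good early penetration could look like poor penetration by morning.

Use your next run to follow the pellet as well as the tissue.

1. Fix both lines together at several early times, starting with one, two and four hours, alongside your overnight point. Include unloaded pellets.
2. In every stack, measure a thin shell immediately beneath the pellet surface. If it saturates the camera, acquire a second, shorter exposure with settings shared by both lines.
3. Measure tissue in 10 µm shells extending about 200 µm outward, staying within the organoid. Subtract the corresponding unloaded-pellet background from both measurements. Express everything relative to the mean first tissue shell of the earliest parental samples.
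4. Find each profile's area. Choose by residuals between an exponential, which is linear on semilog axes, and log I = a + b log d. In this power law, I is intensity, d is micrometres from the surface, b gives decay and a estimates log intensity at 1 µm.
5. Compare pellet signals before anything else, using two-way ANOVA for line and time with confidence intervals. Cross-check the intercepts, remembering that they only describe tissue.
6. Interpret area and slope as properties of the lines at times when pellets match. If pellets later diverge, report that and draw your conclusion from the earlier stacks. Don't divide by final pellet brightness, which misses the history of release. If only depleted samples are usable, say that supply and penetration cannot be disentangled.
7. Describe a line as having reached steady state only once its consecutive profiles agree.

This advice rests on immunostaining of one ligand around beads in embryonic tissue, so let your pellet readings set the schedule. Fading would not distinguish quicker release from protein instability, nor exclude an additional tissue effect.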